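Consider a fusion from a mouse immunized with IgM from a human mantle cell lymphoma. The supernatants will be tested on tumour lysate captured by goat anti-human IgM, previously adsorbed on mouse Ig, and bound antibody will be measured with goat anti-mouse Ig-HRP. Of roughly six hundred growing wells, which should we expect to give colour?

The usual prediction, binders alone, trusts adsorption too much: IgM secretors score positive here regardless of specificity. Colour reports any retained mouse antibody, so expect:

Positives = detected IgG binders + IgM secretors.

Irrelevant mouse IgM exposes the second term. Protein G-HRP misses IgM and therefore removes that term, true binders included. It requires F(ab')2 capture because it binds intact goat IgG. It also detects some mouse IgG weakly, so anti-mouse Ig remains necessary. If irrelevant IgM reads positive, run both assays, isotype the hits and advance the IgG clones whose signal requires lysate.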